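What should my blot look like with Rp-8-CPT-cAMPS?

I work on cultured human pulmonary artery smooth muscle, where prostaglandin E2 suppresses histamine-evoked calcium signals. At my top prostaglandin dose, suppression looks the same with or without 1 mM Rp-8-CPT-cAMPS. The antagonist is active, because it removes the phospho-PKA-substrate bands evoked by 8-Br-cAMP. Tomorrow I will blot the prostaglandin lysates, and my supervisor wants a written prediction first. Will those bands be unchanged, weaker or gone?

Most people would start from the calcium result and predict unchanged bands. The better prediction is weaker bands that remain above basal.

Calcium suppression may need only a small pool of PKA, which your top dose stimulates more than enough. The blot adds up many substrates and pools, including those with nothing to spare, so it can lose signal while suppression holds. Complete loss is also a poor bet, because receptor-generated cAMP can compete with the antagonist more successfully than the analog does.

Choose prostaglandin and analog doses that give similar phosphorylation, and include vehicle and antagonist-only lanes. After normalizing for loading, calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without it). Expect nearly 1 for the analog and an intermediate value for prostaglandin.

Then repeat the calcium assay across a full prostaglandin curve. A rightward shift of a few fold would be invisible at your top dose. The evidence for these sizes is limited, and if your calcium response has little reserve, it may follow the blot closely.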